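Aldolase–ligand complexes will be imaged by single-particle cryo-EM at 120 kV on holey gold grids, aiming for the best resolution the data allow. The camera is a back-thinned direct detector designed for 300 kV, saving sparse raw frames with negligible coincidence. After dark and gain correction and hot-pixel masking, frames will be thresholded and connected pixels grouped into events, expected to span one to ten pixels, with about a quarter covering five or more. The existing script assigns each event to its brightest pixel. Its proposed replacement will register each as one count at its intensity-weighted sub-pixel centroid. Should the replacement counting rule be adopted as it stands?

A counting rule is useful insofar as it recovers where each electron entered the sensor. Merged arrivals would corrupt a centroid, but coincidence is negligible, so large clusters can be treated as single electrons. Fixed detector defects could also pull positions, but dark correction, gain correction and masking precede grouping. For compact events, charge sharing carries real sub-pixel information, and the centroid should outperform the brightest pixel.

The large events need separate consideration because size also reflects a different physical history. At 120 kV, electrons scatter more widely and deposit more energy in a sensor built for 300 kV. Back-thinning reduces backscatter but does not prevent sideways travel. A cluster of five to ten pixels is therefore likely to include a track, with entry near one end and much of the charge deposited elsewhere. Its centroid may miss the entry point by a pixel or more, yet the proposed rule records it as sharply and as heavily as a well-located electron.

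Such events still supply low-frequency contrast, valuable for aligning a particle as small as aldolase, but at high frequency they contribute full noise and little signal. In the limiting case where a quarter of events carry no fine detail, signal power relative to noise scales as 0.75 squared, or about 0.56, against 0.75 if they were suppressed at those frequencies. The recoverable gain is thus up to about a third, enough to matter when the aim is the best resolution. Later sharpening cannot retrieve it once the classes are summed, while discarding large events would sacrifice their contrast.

Before any weighting is chosen, though, is the centroid even as good a position for these events as the brightest pixel already in use? A lopsided track could displace either, so argument alone does not rank them. It has taken measurements, so far limited, to indicate that the brightest pixel tends to be clearly better for large events at 120 kV, probably because weak backscattered charge pulls the centroid off the entry point. Keeping the event's actual shape, with equal weight on every pixel, tends to beat both.

As written, the replacement risks locating a quarter of the electrons worse than the existing script does. It should use centroids only below about five pixels, and distribute each larger event's single count uniformly across its footprint. Since the behaviour may differ between detector models, the one precaution is to compare the placement rules by event size on a subset of saved frames, using half-map correlations with the same particles and alignments.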